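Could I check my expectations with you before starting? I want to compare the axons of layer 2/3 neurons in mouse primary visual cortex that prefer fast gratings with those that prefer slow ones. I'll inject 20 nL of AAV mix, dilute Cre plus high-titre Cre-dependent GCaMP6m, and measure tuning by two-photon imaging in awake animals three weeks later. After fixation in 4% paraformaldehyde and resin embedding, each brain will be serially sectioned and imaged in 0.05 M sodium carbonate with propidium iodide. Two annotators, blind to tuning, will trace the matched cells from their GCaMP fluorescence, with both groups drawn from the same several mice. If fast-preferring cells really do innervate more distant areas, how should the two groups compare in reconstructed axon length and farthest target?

The comparison depends on GCaMP reaching distant branches and remaining visible there, since a distance-dependent loss would preferentially shorten the longest axons.

Filling can be estimated first. With a rough cytoplasmic diffusion coefficient of 5–10 µm²/s, two to three weeks of expression gives a diffusion distance of about 3–6 mm. Slow axonal transport, on the order of millimetres per day, adds to this. Higher visual areas lie roughly 1–3 mm away, and remote cortical targets about 5–8 mm along the axon, so delivery is adequate on this timescale. Supply is also unlikely to run out. A 50 mm arbor of 0.3 µm diameter holds about 3.5 pL, comparable to a few cell bodies, and is fed continuously. Dilute Cre limits the number of labelled cells, while the high-titre reporter keeps each one bright.

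Detection is the second concern, because resting GCaMP is dim and resin embedding quenches GFP-type fluorescence. However, 0.05 M sodium carbonate has a pH of roughly 11, which deprotonates and reactivates the chromophore at the exposed surface. Brightness there no longer depends mainly on the cell's calcium activity. At roughly 10–50 µM indicator, a micrometre of thin axon contains several hundred to two thousand molecules, a workable signal in sparse tissue, with propidium iodide in a separate channel. Some fine tips will be missed, but erasing the difference would require losing whole long-range branches, or systematically weaker labelling in fast-preferring cells. Neither is likely with strong expression and both groups sharing the same brains.

If the hypothesis is right, fast-preferring cells should therefore show more distant farthest targets and, probably, greater reconstructed axon length. Farthest target is the more direct test, because extensive local branching can give a short-range cell a large total length. Absolute lengths will be modest underestimates, but the ordering should survive.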